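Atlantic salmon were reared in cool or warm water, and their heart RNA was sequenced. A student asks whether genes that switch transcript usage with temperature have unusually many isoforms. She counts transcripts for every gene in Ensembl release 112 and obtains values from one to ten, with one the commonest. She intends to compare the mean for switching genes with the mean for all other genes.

A maximum of exactly ten across an entire vertebrate genome is suspiciously low and round.

Question 1. What should she make of that maximum?

Answer: The annotation may retain at most ten transcripts, making ten a lower bound for genes that reach it. Her intended means would then understate isoform-rich sets most. This explanation is unconfirmed, so she should look for a pile-up at ten and, if long reads exist, see whether those genes exceed it.

Question 2. How should she summarise the groups?

Answer: She should display "at least ten" as its own category, state what share of each group falls there, and average only the remaining genes in both groups. Those averages apply to genes below the ceiling and do not recover the true means. Her comparison genes must have passed the same usage filters, because a single-isoform gene cannot switch.

Question 3. How can she tell whether the ceiling genes affect her conclusion?

Answer: She should run a Wilcoxon test by permuting group labels among similarly expressed genes, with the ceiling genes removed and again with them sharing the highest rank. Disagreement means that the finding hinges on genes whose counts are uncertain.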